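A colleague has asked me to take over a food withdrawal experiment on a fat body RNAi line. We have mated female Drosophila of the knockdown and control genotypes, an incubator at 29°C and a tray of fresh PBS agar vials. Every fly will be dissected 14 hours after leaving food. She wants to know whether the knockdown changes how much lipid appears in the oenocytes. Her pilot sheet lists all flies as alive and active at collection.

The standard approach is to fast flies on PBS agar, and its weakness is that they can die on it before their reserves are spent. That matters when time to death is read as the lifetime of those reserves, or when tissues must be followed for a week. For those questions I would use agar containing the holidic diet's salts, trace metals and buffer.

Here everything ends at 14 hours, with the flies still active. I am comparing an acute response between groups on one medium, and no conclusion depends on when they would have died. The PBS vials are suitable, so I will use them.

First, I will match the genotypes for age, mating status and rearing density, because these affect how much fat a fly starts with. Both need the same temperature history and time to recover from sorting under anaesthetic.

Next, I will divide each genotype between PBS agar and fresh ordinary food, with 15 females per vial and several vials per condition. The fed groups will show whether the knockdown changes oenocyte lipid even without a fast. All vials will share a shelf at 29°C and 65% humidity, and I will check that the agar is moist.

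I will stagger the starts so that each vial gets its 14 hours, interleaving the genotypes so that neither is always handled later in the day. At collection I will note any deaths, dissect the abdomens, fix them and stain neutral lipid in one batch.

Then I will image with fixed settings and measure droplet area relative to oenocyte area, blind to genotype. With vials as the replicates, I will test whether the change from fed to fasted differs between knockdown and control.

I will report this as the response to 14 hours on PBS agar, giving the strain, sex and temperature.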